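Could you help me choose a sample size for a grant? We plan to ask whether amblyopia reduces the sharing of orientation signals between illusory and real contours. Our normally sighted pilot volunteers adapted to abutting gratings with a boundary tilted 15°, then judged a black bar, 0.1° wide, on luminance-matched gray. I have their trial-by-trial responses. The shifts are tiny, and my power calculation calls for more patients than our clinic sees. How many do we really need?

Repeat the pilot with a different test display before settling that number. Your volunteers adapt to a field of lines and are tested on an empty one. Such a change weakens aftereffects despite equal luminance, so your controls may have almost no measurable transfer for patients to lose. Normalizing by bar-to-bar adaptation would leave that suppression in the numerator.

1. Most importantly, put the black bar on a grating derived from your adaptor. Retain its aperture, field luminance, and line orientation, width, spacing and luminance. Eliminate the offsets and position the lines midway between the adapting ones.
2. Make an intersection control by clearing a strip about 0.5° wide for the bar. Randomize the endpoints by up to 0.3° so that they do not align.
3. Keep gray as one mismatch and add short lines orthogonal to the inducers as another, both at the same mean luminance. Match total line length to the intersection control, and jitter positions to hide tilt cues.
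4. Obtain a separate unadapted baseline for each display. Counterbalance the adaptation blocks and include a bar-to-bar reference.
5. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) over test angle x, taking adapted minus baseline b for each display. Calculate each person's matched-minus-mismatched difference.
6. Check whether the lines reduce a, especially in a few pilot patients, who may find clutter difficult. If feasible, cross two backgrounds between adaptor and test. Gains in both matched pairings indicate similarity, while a peak with a salient adaptor and faint test indicates salience.

Then choose the smallest meaningful group difference, D, in matched transfer and estimate its between-person standard deviation, s. For 80% power at a two-sided 5% level, you need roughly 16s²/D² people per group.

Even matched transfer will probably be far smaller than your reference. Existing evidence is too thin to supply these values, so budget for uncertainty in your pilot estimates.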